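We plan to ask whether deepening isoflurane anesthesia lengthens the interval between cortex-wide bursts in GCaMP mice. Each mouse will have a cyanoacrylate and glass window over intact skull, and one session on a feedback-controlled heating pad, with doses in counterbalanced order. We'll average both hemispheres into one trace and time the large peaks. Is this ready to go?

Cooling under anesthesia is the obvious objection, and your heating pad deals with it. Less obviously, you are imaging through glue that sets by itself, and such materials can lock in bubbles and drying flaws before anyone can remove them. For connectivity maps, the resulting blind patches spoil both the covered pixels and their mirror comparisons, which favors an adhesive cured on demand, such as NOA61. Experience varies among labs, so anyone making those maps should check their own coverage.

To mislead you, though, a patch would have to hide information unique to its location. Your bursts span the cortex, and you only measure when they occur. A fixed blemish may dim the averaged peaks, but it cannot move them apart, and it is the same at every dose. Run the experiment with cyanoacrylate as planned.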